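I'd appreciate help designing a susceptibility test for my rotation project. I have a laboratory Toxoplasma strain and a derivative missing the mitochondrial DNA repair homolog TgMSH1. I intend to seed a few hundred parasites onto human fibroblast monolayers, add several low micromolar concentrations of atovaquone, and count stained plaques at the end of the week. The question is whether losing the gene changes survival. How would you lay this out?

The usual approach is to stain at days 5–7, and its flaw is that survivors may have no plaques to show yet. In the RH background, both the TgMSH1 mutant and its parent leave empty wells then. By day 12 in 3 μM atovaquone, the mutant reaches about two-thirds of its drug-free count and the parent about one-sixth. The survivors are presumably dividing slowly in the meantime. If your background differs, confirm the timing on a pilot plate.

Add 500 parasites per well in 12-well plates and allow 4–5 hours for invasion. Switch to 1.5, 2.0, 2.5 or 3 μM atovaquone and leave it on. Keep matched solvent wells on separate plates and fix them while countable. On days 5–7, search spare treated wells at high magnification for healthy vacuoles.

If treated wells are empty then, continue to about day 12 and fix them all together in 100% methanol. Stain with crystal violet, calculate 100 × drug plaques / solvent plaques, and report both fixation times. Since the parent also makes some late plaques, call your mutant tolerant only if its survival is higher.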